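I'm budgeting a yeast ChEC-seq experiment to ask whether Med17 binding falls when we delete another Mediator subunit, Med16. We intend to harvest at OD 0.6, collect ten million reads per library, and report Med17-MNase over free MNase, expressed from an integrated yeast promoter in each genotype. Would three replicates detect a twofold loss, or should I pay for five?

Before counting cultures, notice that your mutation acts on both halves of the fraction. When the comparator moves consistently, replication just makes the wrong answer more precise. In mice carrying a mixture of B cells, for instance, a knockout population can seem to have sped up its division more than it really has, because its wild-type competitors have slowed.

Your comparator is free MNase, whose expression and cleavage can rise in a Mediator mutant. A twofold rise that survived depth scaling would produce exactly the loss you're seeking, with Med17 still in place.

Spend first on a western of fusion and free enzyme in both strains, and a pilot overlay of scaled control tracks. Should either differ, normalise inside each library, dividing the 500 bp before each transcription start by the 500 bp centred on that gene's end, an accessible site that Mediator shouldn't occupy. Keep the free-MNase libraries as separately scored negative controls. Then choose three or five replicates from the pilot's scatter in log2 upstream-to-end ratios, planning to compare gene sets rather than single genes.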